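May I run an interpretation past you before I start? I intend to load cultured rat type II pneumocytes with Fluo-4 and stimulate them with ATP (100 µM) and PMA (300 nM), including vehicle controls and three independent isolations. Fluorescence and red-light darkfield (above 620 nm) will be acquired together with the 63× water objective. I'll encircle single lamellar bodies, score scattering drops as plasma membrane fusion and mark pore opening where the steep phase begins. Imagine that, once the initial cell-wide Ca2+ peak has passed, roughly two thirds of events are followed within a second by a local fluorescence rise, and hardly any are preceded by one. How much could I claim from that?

The darkfield signal responds to refractive-index structure in the lamellar body, which changes when a pore opens and the contents hydrate. Fluo-4 responds to Ca2+, but also to the amount and surroundings of the dye. The question is whether fusion could produce this sequence with no cytoplasmic Ca2+ change.

Optical coupling is one candidate. Red illumination is well separated from Fluo-4 emission, and any leakage of scattered light would make the signal fall at fusion. Changes in vesicle shape or transparency could brighten the region slightly, but surfactant leaves slowly, and such effects should track the scattering change instead of forming a separate transient.

Dye trapped in the vesicle is a more specific candidate, because pore opening would expose it to neutral, Ca2+-rich medium. This requires substantial luminal loading, whereas ordinary loading mainly labels the cytoplasm. It is the less likely explanation, and the same recordings can distinguish it: trapped dye would brighten the vesicle center, while a Ca2+ signal would brighten the surrounding cytoplasm and spread outward.

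Timing is the remaining concern. If scatter fell well after pore opening, a triggering Ca2+ rise could be misplaced, but that delay would make the rise appear earlier. It cannot explain rises that follow the drop. Unrelated ATP-driven fluctuations would fall about equally before and after it.

The result would therefore support the claim that, after the global peak, most detected fusions under ATP and PMA are followed within a second by a local Ca2+ rise, assuming subsecond sampling and brightening that extends into the cytoplasm. That rise is likely a consequence of fusion, and these events generally lack a detectable local Ca2+ trigger. It would not show that fusion is Ca2+-independent, exclude unresolved nanodomains, or prove that the remaining third have no signal. Nor would it identify the source as extracellular entry, vesicular Ca2+ or other stores, which needs Ca2+-removal or channel-blocking experiments.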